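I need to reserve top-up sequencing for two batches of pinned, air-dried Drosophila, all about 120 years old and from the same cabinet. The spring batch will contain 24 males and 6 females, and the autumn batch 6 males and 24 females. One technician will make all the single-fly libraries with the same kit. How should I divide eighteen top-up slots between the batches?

Your batches match in number but differ in the size of the bodies that once had to dry. A larger corpse probably dries later and loses more intact DNA in the meantime, whatever its subsequent storage. Female flies are the larger, so an even split could leave slots idle in spring and genomes unfinished in autumn.

Despite their extra tissue, expect females to produce most weak libraries. A 1 mg male is often quite sufficient. Allowing one third to one half of females and one tenth of males gives about five weak libraries in spring and nine to thirteen in autumn, so book five and thirteen.

Keep the bookings adjustable, because this pattern hasn't appeared in every lab. Sequence each batch shallowly first, compare insert length, mapped fraction and duplication between sexes, and move slots if the females hold up well.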